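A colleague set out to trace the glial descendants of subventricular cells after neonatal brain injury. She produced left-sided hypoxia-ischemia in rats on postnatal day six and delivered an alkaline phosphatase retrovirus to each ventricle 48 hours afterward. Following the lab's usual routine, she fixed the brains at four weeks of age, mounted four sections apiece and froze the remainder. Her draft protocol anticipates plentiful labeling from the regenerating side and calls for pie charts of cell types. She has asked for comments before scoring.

The expectation of plentiful labeling should be reversed. Yield depends on the accessible cells that were dividing when the virus arrived. Most such cells are progenitors, which are vulnerable to this insult, so the left side will probably have fewer labeled descendants even while its rare stem cells multiply.

She should first count labeled cells in matched regions and divide left by right to obtain R. Classifying equal numbers takes about 1/R times as much injured tissue. If R were one third, she would need twelve sections on the left for four on the right.

The pie charts also need accompanying counts from equivalent sampling, because a slice can grow simply through the loss of other cells. Multiplying the fold change in a cell type's share by R, from that region and age, gives its fold change in number.

Her next cohort should include hypoxia-only shams and a harvest two days after injection. Proliferation counts at injection and apoptosis staining afterward would help distinguish missing founders from later losses. Any claim of altered fate must first address selective death.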